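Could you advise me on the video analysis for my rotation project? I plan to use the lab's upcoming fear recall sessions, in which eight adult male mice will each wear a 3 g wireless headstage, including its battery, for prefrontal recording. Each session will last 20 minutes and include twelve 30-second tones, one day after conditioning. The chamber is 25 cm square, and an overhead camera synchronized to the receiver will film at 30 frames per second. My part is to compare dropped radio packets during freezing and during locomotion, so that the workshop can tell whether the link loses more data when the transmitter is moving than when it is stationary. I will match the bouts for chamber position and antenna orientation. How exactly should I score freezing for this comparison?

My starting point is the usual definition of freezing, which is no movement except breathing for at least a second. But the workshop needs to know whether the transmitter is stationary, so I have to ask whether those mean the same thing.

Position and antenna orientation could distort the comparison, but you are matching them. Synchronization takes care of timing, and 30 frames per second is adequate for bouts lasting seconds. Breathing might shift the antenna, though by very little compared with a radio wavelength.

Head movement is harder for me to dismiss. A body tracker or whole-animal pixel threshold can report freezing while the head scans. Three grams is also a substantial load for a mouse, so the head might sag or bob while the trunk stays still. I don't know that your mice will do this, but it would put a moving transmitter into your stationary category and could hide a real difference.

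I would therefore score the headstage itself. Track two points on it, plus the body centre, with the packet data hidden. Set the stillness threshold just above the tracking jitter and breathing movement seen in clearly motionless clips, then keep it fixed. Accept a freezing bout only when body position, headstage position and headstage angle stay within threshold for at least two seconds, and call this headstage-still freezing. Count sustained travel of both body and headstage as locomotion, exclude everything in between, and compare the fraction of packets lost within each mouse.

I expect this to retain most conventional freezing, and I am fairly confident that it gives the contrast the workshop needs. My one precaution is to check a sample of accepted bouts in the first session against a side view, because an overhead camera can miss vertical nodding.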